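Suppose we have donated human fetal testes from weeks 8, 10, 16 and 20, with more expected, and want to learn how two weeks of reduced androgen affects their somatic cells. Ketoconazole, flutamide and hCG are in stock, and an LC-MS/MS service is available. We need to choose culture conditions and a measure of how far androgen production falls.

Start with a simplified picture in which secretion equals the smaller of two quantities: precursor supply multiplied by the fraction of enzyme activity left, or the tissue's maximum output. At basal supply, partial inhibition lowers secretion. If hCG raises supply sufficiently, treated and control tissue can both reach the maximum, and their difference vanishes.

It follows that hCG should be omitted, provided basal secretion is measurable. Over 14 days it is, even in the second trimester. The procedure follows from there.

1. To keep supply basal, exclude hCG and LH. Supplement MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each.
2. Because fetuses differ, each contributes to both vehicle and 1 µM ketoconazole, in 0.1% DMSO. Responsiveness is a separate question, answered by a separate 1 IU/mL hCG arm.
3. Because 1 mm³ fragments in 40 µL hanging drops yield little sample, pool each fragment's complete 48-hour changes through day 14, sacrificing time resolution.
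4. Treated output divided by that fetus's vehicle mean is the fraction remaining, so percentage suppression is 100 × (1 − that fraction). Obtain it for testosterone and androstenedione by LC-MS/MS, testing pairs within age groups.
5. Since everything else depends on deficiency, establish it at each age. Anticipate losing roughly 70% of testosterone early and 40% later, which makes negative results in older tissue ambiguous. Weak suppression calls for a dose series monitored by cord structure, cleaved PARP and BrdU.
6. Since staining can miss functional changes, quantify secreted INSL3, AMH and inhibin B.
7. Since receptor blockade should mimic androgen loss, check specificity with 1 µM flutamide.

This mechanism is only plausible, and results across laboratories are mixed. Test it by crossing drug and vehicle with hCG and no hCG, especially before attempting longer or serum-free cultures.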